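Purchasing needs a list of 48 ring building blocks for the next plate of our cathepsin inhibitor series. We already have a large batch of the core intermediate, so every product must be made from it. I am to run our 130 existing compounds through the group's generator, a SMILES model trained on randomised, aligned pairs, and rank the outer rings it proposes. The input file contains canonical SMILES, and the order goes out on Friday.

My ranking will only be useful if the generator varies the outer rings while leaving our core intact. Models trained this way seem to preserve early tokens. Where a canonical string opens with an outer ring, that ring could top my list simply through being copied, while the edits land on the core and yield products we cannot make.

Before counting anything, I will rewrite each compound core first. That means repeated RenumberAtoms shuffles, output with canonical=False, and checking the matched core atoms in _smilesAtomOutputOrder. I need one string that starts with the core and gets through it as early as possible. I can also seed the decoder with those tokens, provided the coupling positions stay open, before drawing thousands of samples at temperature 1.2.

Since this is only lightly tested, I will check on a subset that core retention and recovery of our known scaffolds beat the canonical file. Then I will keep unique, core-bearing products, rank the rings that differ from each parent's, and choose 48 that suit our coupling chemistry.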